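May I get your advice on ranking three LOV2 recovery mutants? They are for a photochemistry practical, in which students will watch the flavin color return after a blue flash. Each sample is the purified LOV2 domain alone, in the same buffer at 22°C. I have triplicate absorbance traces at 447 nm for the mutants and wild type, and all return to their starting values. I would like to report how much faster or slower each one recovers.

The usual approach is to fit the absorbance recovery and compare rates, and its flaw appears when those rates are used to predict a LOV2-caged enzyme. There, the mutations can raise dark activity and change deactivation far less than expected. Support for that comes from one fusion and varies between labs, so anyone building one should check it against the parent in light and darkness.

Your samples are the domain alone. There is no enzyme to leak, and flavin recovery is exactly the quantity you want, so the standard fit is right.

Fit each trace after the flash to A(t) = A∞ − ΔA·exp(−kt), where A∞ is the recovered absorbance and ΔA is the initial bleach. Inspect the residuals to confirm that one exponential is adequate. Keep the measuring beam dim so that it does not reactivate the sample. Report the mean k with its spread, the half-time ln(2)/k, and the ratio of mutant k to wild-type k, stating the buffer and temperature. Rank the mutants by that ratio.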